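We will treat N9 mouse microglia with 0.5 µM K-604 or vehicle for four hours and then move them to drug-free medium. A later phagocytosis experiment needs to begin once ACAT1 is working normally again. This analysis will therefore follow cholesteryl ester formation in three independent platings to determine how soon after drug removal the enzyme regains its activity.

The primary endpoint will be lysate ACAT activity in mixed micelles with excess cholesterol. Inhibition from treating the cells remains detectable in this assay despite detergent and dilution. An intact-cell oleate pulse is unsuitable because K-604 washout drives esterification in N9 cells well above vehicle, whereas micelle activity simply returns to the vehicle level.

Both arms will be washed identically and harvested before washout and at 30, 60 and 120 minutes. Each well of a six-well plate will be lysed in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. We will combine 10 µL of lysate with 100 µL of micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate) and react with radiolabeled oleoyl-CoA for ten minutes at 37°C. Cholesteryl ester will be counted after chloroform:methanol (2:1) extraction and TLC.

Activity per milligram of protein will be reported as a percentage of time-matched vehicle. Phagocytosis testing will start at the first interval showing a return to vehicle, expected at about one hour.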